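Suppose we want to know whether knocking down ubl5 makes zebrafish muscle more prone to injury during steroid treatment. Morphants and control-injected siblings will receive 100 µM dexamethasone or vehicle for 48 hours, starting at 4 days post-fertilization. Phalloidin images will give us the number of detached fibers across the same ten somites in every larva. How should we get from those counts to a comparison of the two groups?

A hasty reading of directly fixed larvae could declare the groups equally robust because both score near zero. Yet this treatment induces atrophy genes while leaving fibers looking intact. A count records only fibers that have already let go, so matching zeros cannot establish matching susceptibility.

We therefore need conditions under which vulnerable fibers detach. One workable choice is a final hour awake at 39 °C, after which treated wild types show mild detachment and ubl5 morphants show more. It isn't established that this separates groups better than direct fixation.

Heat can contribute damage of its own, so divide both drug and vehicle groups between 39 °C and 28.5 °C. Check for comparable swimming, fix promptly, and count blind. Using mean counts, calculate for each injection group:

D = (heated drug − heated vehicle) − (unheated drug − unheated vehicle).

D is the extra drug-dependent detachment that appears with heating. It cannot tell us whether swimming strain or direct heat injury is responsible. Compare D between morphants and controls, and report it as susceptibility under heat challenge.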